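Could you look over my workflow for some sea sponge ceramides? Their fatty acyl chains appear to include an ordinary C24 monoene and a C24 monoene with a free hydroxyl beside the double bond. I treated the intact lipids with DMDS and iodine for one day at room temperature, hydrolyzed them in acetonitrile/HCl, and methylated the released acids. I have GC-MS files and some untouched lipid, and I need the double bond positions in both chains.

Your spectra reflect two successive reactions. Both chains first form mainly bis(methylthio) adducts. During hydrolysis, the ordinary adduct survives, while the allylic alcohol's adduct is destroyed. Expect over half of that chain to emerge as two mono(methylthio) alkenes, with roughly a tenth each as dienes and tris(methylthio) compounds.

Read the ordinary chain as usual. For the hydroxy chain, searching for the intact adduct will fail, so target thioether methyl esters of mass 426. Their fragments equal 86 plus either group flanking the allylic unit. A C14–C16 unit, for instance, predicts m/z 313 and 199. Look through each peak for overlap, and remember that one parent supplies both isomers.

Next, hydrogenate untouched lipid over Adams' catalyst, and only then hydrolyze, acetylate and methylate. Alpha cleavage identifies the oxygenated end of the unit, leaving the other two carbons as your alkene.

Acetylating before DMDS would not preserve the position, because allylic acetates give mainly those thioethers even after four days, with tris products minor. Support in natural chains is only qualitative, so check the proportions with a standard.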